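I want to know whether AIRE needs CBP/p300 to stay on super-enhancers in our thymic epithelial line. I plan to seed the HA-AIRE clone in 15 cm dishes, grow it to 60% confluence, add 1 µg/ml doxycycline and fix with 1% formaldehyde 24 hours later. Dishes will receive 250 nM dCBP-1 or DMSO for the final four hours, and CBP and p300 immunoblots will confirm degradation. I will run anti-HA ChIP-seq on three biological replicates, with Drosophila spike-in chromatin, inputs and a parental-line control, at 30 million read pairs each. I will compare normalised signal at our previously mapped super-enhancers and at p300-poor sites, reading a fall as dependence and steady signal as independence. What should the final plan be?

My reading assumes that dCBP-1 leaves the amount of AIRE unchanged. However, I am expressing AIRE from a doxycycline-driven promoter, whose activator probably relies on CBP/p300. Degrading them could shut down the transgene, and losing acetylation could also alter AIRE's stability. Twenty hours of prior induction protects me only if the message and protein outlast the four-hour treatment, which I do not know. Since both synthesis and turnover could shift, I cannot assume that the net change is downwards. What would each direction do to my conclusion? Less AIRE could imitate dependence, while more AIRE could compensate for poorer binding and give the steady signal I planned to call independence. Spike-ins and agreeing replicates would preserve either error. Correcting by division afterwards would also be unsafe, because occupancy may be cooperative or saturable.

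The final plan therefore starts with a quantitative blot of nuclear HA-AIRE from small dishes given exactly the intended treatments. If the arms agree, both keep 1 µg/ml doxycycline. If the degrader arm is higher or lower, I will adjust its doxycycline until it matches the vehicle arm at fixation. I will then collect the three ChIP replicates, verifying AIRE levels and CBP/p300 loss in each batch. With equal protein, a drop at super-enhancers relative to p300-poor sites supports dependence, and unchanged signal supports independence during those four hours.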